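Many laboratory processes give their best yield at a middling setting, because further effort starts to favour something unwanted.

Microbiologists see this when they use ultraviolet light to induce mutations. Some environmental bacteria respond strongly to a brief exposure and barely at all to a long one, probably because too few cells survive.

Polymer chemists see it when they join chains with a short linking molecule. Beyond the best proportion, extra linker lowers the material's softening temperature, probably by looping back and occupying attachment sites without connecting anything.

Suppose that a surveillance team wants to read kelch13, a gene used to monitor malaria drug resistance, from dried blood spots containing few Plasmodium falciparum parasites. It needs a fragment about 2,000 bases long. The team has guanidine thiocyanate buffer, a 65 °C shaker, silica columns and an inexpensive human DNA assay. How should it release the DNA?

Time in the hot buffer is this team's exposure or linker dose, and readable parasite DNA is its yield. The comparisons suggest looking for a peak, although they cannot locate it. For these spots, an overnight soak can leave parasite DNA undetectable even as human DNA becomes more plentiful. Why remains unknown. Tuning the method with the inexpensive assay could therefore drop lightly infected people from the survey.

The team should limit lysis to two hours, which helps this long fragment, although one hour suffices for short detection targets. Purification should follow at once, with a weak positive spot and a blank in every batch. Because evidence from field samples is lacking, it should confirm the method on at least three low-density spots, judging success by amplification of kelch13 itself.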